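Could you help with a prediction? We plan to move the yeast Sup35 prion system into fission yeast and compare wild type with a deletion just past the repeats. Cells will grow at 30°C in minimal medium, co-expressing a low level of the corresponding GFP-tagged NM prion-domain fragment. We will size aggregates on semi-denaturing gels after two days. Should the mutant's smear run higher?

It might, but notice that both strains will have a marker incorporated into their growing aggregates. A marker in contact with living machinery can shift its behaviour, and consistent results won't reveal this. Plant mitochondria stained with MitoTracker Red can look reproducibly longer than those marked genetically, possibly because the dye affects membrane voltage.

Your NM could likewise change the aggregates, bringing the smears together and persuading you that the deleted region does nothing.

In strong [PSI+] baker's yeast, this deletion slightly enlarges aggregates, and matching tagged NM removes the difference, even from a single copy under the native promoter. Easier chaperone recruitment is a possible explanation. Your host has different chaperones, so neither the shift nor its masking is assured.

To settle it, compare the strains without NM first, at equal Sup35 levels, blotting with a Sup35 antibody. Should you need a label, try a small epitope between the M and C domains of each full-length protein. Trust it only if it reproduces the untagged pair's result when run beside them.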